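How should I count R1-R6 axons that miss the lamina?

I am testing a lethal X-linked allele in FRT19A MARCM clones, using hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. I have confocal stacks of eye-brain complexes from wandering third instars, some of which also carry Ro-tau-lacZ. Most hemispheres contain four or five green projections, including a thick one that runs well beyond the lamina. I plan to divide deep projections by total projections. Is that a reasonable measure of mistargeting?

Best answer: Bolwig's nerve, the larval optic nerve, is expected to express GFP in this genotype despite Tub-Gal80. Even an animal without clones should have one green bundle running through the optic stalk and past the lamina. Your thick projection may well be that nerve. Counting it alongside four normal axons would give you 20% mistargeting where there is none.

Before calculating your ratio, do the following.

1. Image larvae of the full MARCM genotype that were never heat-shocked, and learn what the nerve looks like. GFP-negative siblings will show you only autofluorescence.
2. Find the nerve first in each experimental stack. It starts near the mouth hooks, crosses the eye-antennal disc without having any cell bodies there, follows the stalk and ends in the larval optic neuropil. Leave it out of both numerator and denominator. If you cannot find it, check for tearing, a shallow stack or a missing driver or reporter.
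3. Accept only axons that you can follow back to a green cell body in the disc. This requires sparse clones and stacks covering the whole disc, stalk and lobe.
4. Identify cells with markers, using nuclear Senseless for R8, which normally reaches the medulla, and Ro-tau-lacZ for R2-R5. Your lacZ reporter also labels Bolwig's nerve, so double labeling of the deep bundle does not prove overshooting.
5. Score wild-type clones by the same rules. A few R2-R5 axons near the nerve enter the medulla even in normal animals.

As a check, preparations without green disc cells should now score zero. Keep samples in which only the nerve is lit, and suspect missing Gal80 when the entire photoreceptor field is green.

The evidence for this labeling is limited and qualitative, and its cause is untested, so let the unshocked larvae confirm it in your stocks.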